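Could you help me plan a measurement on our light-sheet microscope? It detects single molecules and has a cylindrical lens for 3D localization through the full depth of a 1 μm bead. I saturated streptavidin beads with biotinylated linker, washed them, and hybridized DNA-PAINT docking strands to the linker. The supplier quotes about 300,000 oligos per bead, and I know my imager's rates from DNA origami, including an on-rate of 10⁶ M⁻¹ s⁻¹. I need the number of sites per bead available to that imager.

Every reachable site produces binding events at a rate of about k_on × c, where c is the imager concentration, so events reveal the site number on any instrument that sees the whole bead. Expect hundreds of sites. Your preparation can give a thousandfold fewer than the quoted capacity, although the evidence covers one bead product and the cause is untested.

Record 100 ms frames for 40 minutes at 400 pM, giving n = k_on × c × t = 0.96 events per site. Dilute if spots overlap. Find beads by autofluorescence, isolate their localization clouds with DBSCAN, discard misshapen clouds, and note the fraction at background level.

Merge consecutive-frame localizations into events, splitting those farther apart than the mean lateral uncertainty. Simulate beads with various site numbers N using your rates, then read each bead's N from its event count E. This accounts for missed and revisited sites, and should roughly match E/n.

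Check that half the movie and a second concentration give the same N, and that noncomplementary beads give far fewer events. Report the distribution as origami-equivalent accessible sites, since a slower on-rate on beads would lower the count unnoticed.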